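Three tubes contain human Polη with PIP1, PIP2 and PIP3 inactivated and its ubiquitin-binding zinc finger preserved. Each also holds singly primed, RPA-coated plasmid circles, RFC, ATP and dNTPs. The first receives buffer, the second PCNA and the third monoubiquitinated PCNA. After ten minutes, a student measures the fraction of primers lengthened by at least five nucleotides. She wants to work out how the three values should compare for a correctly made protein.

Let B be the fraction extended without clamp. Suppose RFC loads clamps onto a fraction f of primers, which are then extended r times as readily. Away from saturation, the signal is B(1 − f) + Bfr, so dividing by B gives 1 − f(1 − r).

Expecting no change assumes r = 1. However, a loaded clamp apparently obstructs this mutant, making r less than one. Ubiquitin cannot compensate, because stimulation through the zinc finger needs a PIP box. Both ratios should therefore fall below one. The mechanism is inferred, so test it by omitting RFC.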